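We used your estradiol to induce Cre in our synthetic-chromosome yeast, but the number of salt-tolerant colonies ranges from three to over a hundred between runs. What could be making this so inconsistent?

The likeliest cause is variation in how much recombination each culture undergoes, which depends on growth phase, plasmid retention and the estradiol dose delivered. Start from fresh transformants under plasmid selection, induce log phase cells at a fixed OD600 of around 0.2, and keep the exposure constant, typically 1 µM for four to six hours. Estradiol dissolves poorly in water, so prepare it in ethanol or DMSO and store tightly capped single use aliquots at −20 °C.

Next come jackpots, where an early tolerant cell produces many sibling colonies. Use three independent cultures, wash out the estradiol, and keep recovery short and constant. Plates also matter, because drying raises the salt concentration. Standardize their volume, age and cell load, and express hits per viable cell plated.

To separate these, split each of three cultures into vehicle, current stock and freshly dissolved estradiol, then plate on YPD and one batch of salt plates. Successful induction usually lowers viability clearly in haploids. Stronger killing with fresh estradiol implicates the old stock, while many tolerant colonies in one vehicle control indicate a preexisting jackpot. Consistent results here point to plate batches or handling between runs.

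Even with blank vehicle plates, your counts may include many unrearranged colonies, because cells that escape Cre survive induction better. Genotype some from high and low runs by PCR across loxPsym sites, sequencing a few negatives. If many are unrearranged, add a reporter in which Cre switches on LEU2, and select on salt plates lacking leucine.

If neither stock has an effect, check the Cre plasmid and compare another estradiol lot, and send us your lot number and counts.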